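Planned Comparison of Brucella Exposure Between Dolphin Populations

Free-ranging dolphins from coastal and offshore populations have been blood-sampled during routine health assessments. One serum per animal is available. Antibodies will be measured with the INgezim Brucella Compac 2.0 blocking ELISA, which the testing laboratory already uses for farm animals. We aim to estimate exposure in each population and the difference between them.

Sera will be tested at a final 1:20 (5 µL serum, 95 µL diluent). A sample will count as positive when 100 × (1 − sample optical density / negative control optical density) reaches 40.

This departs deliberately from the farm protocol. At 1:5 or 1:10, serum from unexposed dolphins can impede the kit's antibody enough to cross the threshold, raising both estimates and blurring their difference. Going as far as 1:40 would sacrifice some true positives.

Because the evidence for 1:20 is slim, we will first check it with duplicate twofold dilutions from 1:5 to 1:40. The check will use culture-confirmed cases and dozens of previously seronegative captive dolphins lacking wild contact or suggestive clinical histories. After plotting both groups, we will retain the dilution that recognizes the most cases while clearing every negative, and confirm it on separate sera if feasible.

Sensitivity, specificity and prevalence will carry confidence intervals. Findings will be presented as provisional estimates of exposure, since faint or recent antibody responses may be overlooked.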